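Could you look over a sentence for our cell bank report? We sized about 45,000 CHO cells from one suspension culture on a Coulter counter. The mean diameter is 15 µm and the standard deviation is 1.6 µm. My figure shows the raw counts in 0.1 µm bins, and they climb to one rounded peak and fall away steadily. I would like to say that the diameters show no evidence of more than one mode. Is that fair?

Keep the sentence and the figure as they are. A single bulge is suspect when it comes from a smoothed display, such as a default `vioplot` violin, because smoothing can merge two nearby peaks even with tens of thousands of cells. You plotted raw counts in bins one sixteenth of a standard deviation wide, so no such blurring has taken place. Put the bin width and cell count in the legend and send the report. Your wording is suitably limited, since it describes the distribution without claiming that all the cells belong to one population.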